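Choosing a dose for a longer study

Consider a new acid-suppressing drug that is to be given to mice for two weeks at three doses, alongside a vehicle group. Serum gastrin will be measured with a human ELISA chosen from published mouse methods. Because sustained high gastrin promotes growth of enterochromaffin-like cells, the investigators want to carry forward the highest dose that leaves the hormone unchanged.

This choice rests on a null result, so the assay must first be shown capable of giving a positive one. At least one human gastrin ELISA previously applied to mouse serum reportedly cannot separate mice with established high gastrin from their controls. With such a kit, every dose could appear acceptable. Whether other kits behave similarly is unknown, and the following procedure tests the one in hand.

1. Obtain about four mice known to have high gastrin and four age-matched controls. This is the essential step. Kcnq1 knockouts are suitable because they secrete no gastric acid and have raised fasting gastrin. The top dose cannot fill this role, since its effect is under investigation. Nor can spiked serum, since recovery of added peptide does not prove detection of endogenous hormone.

2. Collect reference and study samples identically. One serviceable routine is to fast overnight, place blood directly on ice, separate the serum cold and freeze it immediately at −80 °C. Keep spare aliquots from every animal.

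3. Dilute one high-gastrin serum twofold, fourfold and onward until its expected concentration reaches the normal range.

4. Assay the reference sera and dilutions together with the dose groups.

5. Examine the references first. Retain the kit if the groups differ by approximately the expected amount and each twofold step can be distinguished. This supports null results only for samples collected like the references.

6. If either condition fails, regard unchanged readings in the dose groups as uninformative. Test the spares with a mouse-validated assay. A radioimmunoassay is practical where isotope facilities exist. Adopt the second assay if it separates references that the first could not.

7. If both assays fail, review sample handling, the fast and the reference animals themselves.

Carry forward the highest dose that shows no rise in an assay that has met both conditions.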